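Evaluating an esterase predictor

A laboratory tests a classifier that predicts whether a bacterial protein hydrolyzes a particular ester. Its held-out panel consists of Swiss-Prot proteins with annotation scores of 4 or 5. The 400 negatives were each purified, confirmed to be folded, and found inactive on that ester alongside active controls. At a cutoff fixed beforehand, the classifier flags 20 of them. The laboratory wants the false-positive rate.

Panels like this arise when proteins are expressed and assayed one by one, with inactive results recorded as carefully as active ones. Other benchmarks obtain negatives by selecting database entries that lack EC numbers and catalytic-activity annotations. Those can contain enzymes, however high their annotation scores, and must be graded using their other annotations before a false-positive rate is interpreted.

Here every negative label comes from a controlled measurement of the very activity being predicted. An annotation audit is unnecessary, and the ordinary calculation applies.

Divide the false positives by all verified negatives. This gives 20/400, or 5%, and a specificity of 95%. Attach a binomial confidence interval, for which the Wilson method gives about 3.3% to 7.6% at the 95% level. The interval assumes independent cases, so resample by family if the panel contains many close relatives.

Report the cutoff, substrate and assay conditions with the result, because they define what a negative means. The 20 flagged proteins should be treated as classifier errors on this task.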